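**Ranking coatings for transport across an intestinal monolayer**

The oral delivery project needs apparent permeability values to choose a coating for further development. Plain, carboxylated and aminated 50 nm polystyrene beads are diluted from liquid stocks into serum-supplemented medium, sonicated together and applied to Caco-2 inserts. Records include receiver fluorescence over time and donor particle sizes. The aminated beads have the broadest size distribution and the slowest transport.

Hold the ranking until the donor suspensions are comparable. Sonication can selectively aggregate aminated beads in such medium, so slow transport may reflect preparation.

1. Verify the stocks in water by light scattering. Polydispersity below roughly 0.08 argues against existing clumps.
2. Remake each donor suspension, vortexing half and sonicating half. Read both promptly against blank medium. Broadening confined to the sonicated half implicates sonication, whatever the zeta potential. Two poor halves call for checking medium, concentration and stock. Evidence across media is thin, so test yours.
3. Select the mildest reproducible preparation giving a bead-sized main peak and polydispersity around 0.2 or less. Confirm singles by electron microscopy, because scattering overstates clusters.
4. Repeat transport with fresh, matched suspensions, since arithmetic cannot undo an aggregated dose. Size them again afterward and flag late samples affected by drift.
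5. Rank by Papp = (dQ/dt)/(A × C₀), where dQ/dt is the linear rate of receiver accumulation, A is insert area and C₀ is starting donor concentration. This normalizes for area and dose.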